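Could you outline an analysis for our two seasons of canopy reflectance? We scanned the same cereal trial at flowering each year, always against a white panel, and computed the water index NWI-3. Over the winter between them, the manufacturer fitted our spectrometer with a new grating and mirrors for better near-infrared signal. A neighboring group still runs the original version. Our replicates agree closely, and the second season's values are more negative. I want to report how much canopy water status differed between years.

Your optics changed along with the year, so the seasonal difference may include an instrument offset. A white panel does not guarantee its removal, possibly because silicon detectors respond weakly at 970 nm, where stray light and residual dark signal matter more. Close replicates cannot expose a bias they all share. The evidence is limited and gives no dependable size or sign, so the essential job is a side-by-side measurement.

1. Write down each season's mirrors, grating and processing settings. Borrow the neighbors' unit and confirm that it matches your old configuration. It is only a stand-in, which you should state as a limitation.
2. Trigger both instruments together over the same plots, with matching height, field of view, panel and smoothing. Include wet and dry canopies covering both seasons' range.
3. Compute NWI-3 = (R970 − R880)/(R970 + R880) for each. Taking the old configuration as the reference, calculate d = NWI(old) − NWI(new) and graph it against the mean of each pair.
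4. If d has no trend, add its mean to every second-season value. If it has one, convert with a slope and intercept from Deming regression, which allows error in both instruments. Negligible bias needs no correction.
5. Test the conversion on plots left out of the fit, ideally from another day. Corrected differences should center on zero.
6. Compare the seasons, claiming a change only if it exceeds the combined calibration and sampling uncertainty.

If you cannot get paired readings, report that the index cannot separate year from instrument. Treatment comparisons within each session remain valid, but deciding which year was more stressful would take independent records, such as leaf water potential. Before your next upgrade, schedule the overlap while you still have the outgoing optics.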